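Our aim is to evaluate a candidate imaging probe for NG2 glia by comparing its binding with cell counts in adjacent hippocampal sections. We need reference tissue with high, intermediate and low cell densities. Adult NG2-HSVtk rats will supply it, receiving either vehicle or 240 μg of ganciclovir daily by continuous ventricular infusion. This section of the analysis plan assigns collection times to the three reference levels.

Collect the intermediate tissue within the first day. Expected density is the vehicle count times roughly 0.15 at 24 hours and under 0.01 at 48, so two-day tissue will serve as the nearly empty reference and vehicle tissue as the full one. Spacing collections over weeks, as slow resting turnover suggests, would miss the decline. Survivors divide to replace lost cells, which probably makes nearly all of them drug-sensitive within two days. Because other laboratories report mixed depletion, confirm each level with NG2/Olig2 double staining before analyzing binding.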